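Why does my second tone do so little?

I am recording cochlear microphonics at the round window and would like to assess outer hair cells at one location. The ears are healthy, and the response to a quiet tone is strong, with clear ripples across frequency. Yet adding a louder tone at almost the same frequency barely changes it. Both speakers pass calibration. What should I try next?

A round-window electrode sums currents with their phases, and those from a tone's peak region largely cancel. Those are the currents you are suppressing. In chinchillas at 4 kHz, expect their contribution to be about 18 dB below the total, which still permits visible ripples.

Set the louder tone to your target location's frequency and the quiet one about an octave lower. Subtract complex amplitudes at the quiet tone's frequency, alone minus paired. Expect a difference only about 8 dB down, reflecting the louder tone's place. Evidence is limited, so check these sizes in pilot recordings.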